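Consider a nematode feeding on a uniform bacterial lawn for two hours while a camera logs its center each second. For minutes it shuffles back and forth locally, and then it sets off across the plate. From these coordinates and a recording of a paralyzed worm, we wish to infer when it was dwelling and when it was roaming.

Persistent, unobserved behaviors suggest a hidden Markov model. Slow displacements have noisy directions, and large angles mostly mean reversals, so reduce direction to r = 1 when v₁·v₂ < 0 for successive velocities. Retain speed and acceleration, |v₂−v₁|/Δt (|v₂+v₁|/Δt at reversals), because they covary during dwelling. Tracking noise sets a floor, motivating features x = asinh(value/noise), scaled by the paralyzed recording.

If scatter were constant and Gaussian, log likelihood would fall as −q/2, where q = (x−μ)ᵀS⁻¹(x−μ) for state mean μ and scale matrix S. The difference between states would grow without bound, so one outlier could overcome any switching penalty.

Jerks and tracking errors instead make the scatter vary. Averaging Gaussians over an inverse-gamma variance gives Student's t. With five degrees of freedom, covariance C and reversal probability p,

P(x,r) ∝ pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/5)^(−7/2), with S = 3C/5.

Sharing C makes extreme frames nearly neutral. A fixed switching probability Δt/τ, with τ perhaps 86,400 s, then demands evidence from several frames.

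Iterate forward-backward and posterior-weighted moments under both constraints, releasing them for one final pass. Durations depend on τ, so vary and report it.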